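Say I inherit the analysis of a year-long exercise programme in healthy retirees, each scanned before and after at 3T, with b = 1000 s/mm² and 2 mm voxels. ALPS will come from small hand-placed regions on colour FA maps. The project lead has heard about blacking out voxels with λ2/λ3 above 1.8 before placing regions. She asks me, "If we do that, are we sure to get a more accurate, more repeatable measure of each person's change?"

I have to tell her no, since neither gain has been demonstrated. What I can expect in these retirees is an index roughly 0.1 lower with hardly any change in FA. The mask may be removing left–right crossings, but λ2/λ3 so closely mirrors ALPS here that it could also remove the perivascular signal she wants to follow.

So I will measure both ways. For each visit I will keep the ordinary map and make a copy with middle-to-smallest eigenvalue ratios over 1.8 blacked out. Blind to visit order, I will position 2 × 2 voxel regions in the blue and green tracts on both sides, level with the lateral ventricle body, steering around black on the copy.

Then I will count black voxels in the ordinary regions at each visit. If there are next to none, I keep ordinary placement. Otherwise I report both change estimates and try a multi-fibre fit on a few scans, ideally at higher b. If left–right fibres gather in those voxels, the masked estimate leads. Without that confirmation, it goes in as our sensitivity analysis.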